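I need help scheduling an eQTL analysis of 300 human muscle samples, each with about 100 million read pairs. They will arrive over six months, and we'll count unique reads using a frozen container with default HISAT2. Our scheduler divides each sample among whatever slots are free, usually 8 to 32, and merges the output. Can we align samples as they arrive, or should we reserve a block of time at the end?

Version drift is what most people fear in a rolling analysis, and your frozen container prevents it. I'm more interested in the fact that cluster load decides how each sample is partitioned. Whenever a method accumulates knowledge within a run, the boundaries of that run help to determine its answers, so a scheduling choice becomes an experimental variable.

Each HISAT2 process builds its own collection of splice sites. On a quiet day your sample goes to 32 processes with small collections, and on a busy day to eight with larger ones. The quiet day gives about 1% more unique reads from the same library. That gain is unlikely to fall evenly across genes, so it could add noise to your associations, or resemble a difference between early and late recruits. Waiting until the end won't help if the slot count still varies.

Align on arrival, but fix the number of processes first. Splitting makes some multimapped reads look unique, probably because learned junctions chiefly supply alternative placements. Use a few multithreaded processes, such as one per socket, and count actual aligners, since a node may run several. Set aside time now to run one representative sample unsplit and at the smallest and largest counts you are considering. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. At 8–32 chunks, expect a 1–2% rise and a 7–11% fall respectively, and investigate anything reversed or much larger before starting the cohort.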